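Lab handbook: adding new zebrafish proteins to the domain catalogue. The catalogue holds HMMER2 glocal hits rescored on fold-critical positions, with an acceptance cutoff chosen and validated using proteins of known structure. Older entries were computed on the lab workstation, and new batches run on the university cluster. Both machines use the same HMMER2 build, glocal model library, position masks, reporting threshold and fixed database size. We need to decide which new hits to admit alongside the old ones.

Apply the catalogue's established cutoff to the new batch and append the hits that pass.

1. Save the run settings with the batch. They document that the cluster and workstation perform the same search, which is why one threshold serves both.
2. Rescore with the existing masks and database size, so that a given alignment receives the same fold-critical E-value on either machine.
3. Filter as usual, without building a second calibration. That extra work is needed when programs report different populations of wrong hits. For example, rescored errors from HMMER3 local tend to look more convincing than those from HMMER2 glocal, calling for a cutoff roughly 100 to 1,000 times smaller. Every entry here comes from HMMER2 glocal, and changing computers does not change which errors it reports.
4. Remove duplicate records of the same protein, model and coordinates, so that resubmitted sequences are not counted twice.
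5. Revisit the threshold if the program, version, library, filters or reporting threshold changes, because its validation applies to the current procedure.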